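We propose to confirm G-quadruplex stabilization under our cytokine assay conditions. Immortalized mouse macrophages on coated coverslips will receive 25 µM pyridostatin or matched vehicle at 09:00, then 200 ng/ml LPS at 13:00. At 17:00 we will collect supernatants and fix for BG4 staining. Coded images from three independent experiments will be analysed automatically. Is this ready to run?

Scoring bias is no concern with coded images and automated analysis.

I did pause at validating a compound in the presence of a stimulus, since a second treatment can obscure the evidence that the first has acted. LPS can erase pyridostatin's BG4 increase while cytokines are still suppressed, which is why stabilization is normally shown against vehicle in unstimulated cells.

However, that loss occurs when LPS arrives first or simultaneously. Your ligand has a four-hour head start, and in these cells, at these doses, the increase then survives LPS. Your vehicle pretreatment is matched, and the cytokines come from the same schedule.

Run it as written, taking the treated-to-vehicle ratio of mean nuclear BG4 intensity in each experiment.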